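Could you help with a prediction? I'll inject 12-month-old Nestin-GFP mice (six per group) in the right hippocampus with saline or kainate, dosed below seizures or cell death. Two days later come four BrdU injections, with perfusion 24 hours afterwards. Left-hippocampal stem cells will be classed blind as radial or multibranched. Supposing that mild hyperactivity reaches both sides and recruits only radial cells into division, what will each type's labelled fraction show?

The main thing to consider is what kainate does besides recruiting cells. It can make radial stem cells branched and reactive, so a cell might take up BrdU while radial and be scored as multibranched later. That response is chiefly associated with seizure-level activity and injury, though. You are dosing below that level and counting on the opposite side, away from the needle track and the highest drug concentration. A substantial share of recruited cells would have to remodel within about three days to blur the contrast, which seems unlikely. Stable proportions of the two shapes across groups would support that.

Anaesthesia, surgery and repeated handling can dampen proliferation, while BrdU can disturb dividing cells at high doses. Both groups share these exposures, and a 24-hour chase leaves little time for label dilution or differentiation. They could lower the labelling a little, but shouldn't erase a selective response.

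I'd expect the BrdU-labelled fraction of radial cells in the left hippocampus to be higher after kainate than after saline, while the multibranched fraction stays very low and similar in both groups. Labelled radial cells will probably still be a minority, because most remain quiescent and BrdU marks only those in S phase around the injections. Radial cells are sparse at 12 months, so sample enough sections to get a useful denominator for each mouse, and calculate each fraction within its own cell type.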